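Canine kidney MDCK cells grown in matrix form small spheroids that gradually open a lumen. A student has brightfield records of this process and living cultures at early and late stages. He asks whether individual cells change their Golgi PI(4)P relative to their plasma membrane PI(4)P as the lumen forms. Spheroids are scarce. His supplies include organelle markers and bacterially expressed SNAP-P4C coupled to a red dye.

**1. Should he reserve some spheroids for digitonin to see the Golgi?**

No. Antibodies against PI(4)P need digitonin for the Golgi and saponin for the plasma membrane, but recombinant P4C reaches both, along with endosomes, in saponin. Dividing his material would forfeit the paired measurements he wants.

**2. How does he get those measurements?**

He fixes for 20 minutes with 4% paraformaldehyde and 0.2% glutaraldehyde prewarmed to 37°C, then quenches in 50 mM ammonium chloride. The spheroids spend 45–60 minutes on ice in PIPES buffer containing 0.5% saponin, 5% BSA and 500 nM probe, followed by cold washes and 2% paraformaldehyde. With all three compartments marked, he takes each cell's Golgi-to-plasma-membrane ratio of background-corrected means.

**3. How far can he trust the ratio?**

It is a relative index of unoccupied lipid. Spheroids can be stained, but simultaneous detection rests chiefly on qualitative HeLa images. He should confirm that GSK-A1 raises the ratio and PI4KIIIβ-IN-10 lowers it, giving each separately at 100 nM for 30 minutes.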